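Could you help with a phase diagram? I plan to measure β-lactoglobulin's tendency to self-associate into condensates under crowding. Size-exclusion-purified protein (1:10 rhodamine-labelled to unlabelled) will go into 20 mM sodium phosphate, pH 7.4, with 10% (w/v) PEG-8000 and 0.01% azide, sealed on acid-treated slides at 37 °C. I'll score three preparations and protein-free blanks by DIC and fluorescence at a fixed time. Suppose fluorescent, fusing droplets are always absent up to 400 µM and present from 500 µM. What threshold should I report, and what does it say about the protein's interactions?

Let's start with what this assay assumes. It is mostly used on flexible, multivalent proteins that condense at a few micromolar, where droplets plausibly reflect the protein's own stickiness. β-Lactoglobulin is compact, negatively charged at pH 7.4 and substantially dimeric at these concentrations. We should therefore expect PEG to supply much of the attraction through depletion, which limits what we can call intrinsic.

Could PEG also be a component of the droplets? Some will enter, and protein fluorescence won't tell us how much. To overturn the crowding interpretation, though, PEG would have to bind well enough to become enriched and bridge the proteins. It is generally excluded from the surfaces of folded, hydrophilic proteins, so a protein-rich, PEG-poor phase is likelier. Either way, the concentration at which droplets appear in this mixture would stand.

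We also assume that the protein stays chemically unchanged. This one has a free cysteine that becomes more accessible near pH 7.5, so disulfide-linked aggregates could form. But 37 °C is far below its unfolding temperature, and cross-linking extensive enough to explain the objects should give arrested clumps. Ours fuse, so this is unlikely to dominate unless the incubation is very long.

We should report an apparent threshold above 400 and at or below 500 µM, or about 7.4 to 9.2 mg/mL if we count monomers. With it we state the 10% PEG-8000, buffer, pH, temperature, labelled fraction and scoring time. It is an apparent value because nucleation and detection can put visible onset above the equilibrium saturation concentration. It shows that β-lactoglobulin forms liquid-like condensates under crowding, and the high concentration needed is consistent with weak net attraction helped by PEG. It doesn't identify the contacts involved or imply condensation without crowder.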